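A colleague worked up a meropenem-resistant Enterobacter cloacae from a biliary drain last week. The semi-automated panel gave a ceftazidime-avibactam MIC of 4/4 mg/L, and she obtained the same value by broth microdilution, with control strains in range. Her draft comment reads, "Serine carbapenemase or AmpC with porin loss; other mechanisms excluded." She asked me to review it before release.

Such results usually arise from the mechanisms she lists, but also when standard media supply too little zinc for a working metallo-β-lactamase (MBL) to show resistance. Both methods share that weakness, so their agreement excludes nothing. How often carriers test susceptible varies between collections. She should write "MBL less likely, not excluded" and, as for any species, run PCR for NDM, VIM and IMP. If it is positive, she should warn the clinicians, then compare meropenem inactivation with and without EDTA before blaming zinc, since the gene could be broken.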